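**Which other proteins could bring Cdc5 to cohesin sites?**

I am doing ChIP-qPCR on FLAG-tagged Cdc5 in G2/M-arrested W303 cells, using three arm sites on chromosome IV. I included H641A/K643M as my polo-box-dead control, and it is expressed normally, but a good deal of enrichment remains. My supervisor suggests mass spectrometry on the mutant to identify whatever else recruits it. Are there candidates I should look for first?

**Best answer:** Repeat the ChIP with W517F/V518A/L530A before you search for anything. Your control is only partly disabled. It lacks the two phosphate contacts but has an intact peptide-binding cleft, and about 50–70% of normal enrichment is what you should expect from it. Altering the cleft takes cohesin-site signal almost to background. W517F/H641A/K643M does so too, if editing your current construct is easier.

Drive the tagged allele from the CDC5 promoter and cover it with a repressible wild-type copy, as W517F/V518A/L530A won't keep cells growing. Block in G1, repress for around 30 minutes, then release into G2/M with repression maintained. Recheck expression, and work out (mutant − untagged)/(wild type − untagged) from ChIP/input at your three sites.

If that ratio approaches zero, your leftover enrichment gives you no reason to invoke another recruiter. To address possible misfolding, see whether normal Cdc5 also disappears when Scc1 serines 183, 194, 195, 219 and 220 are all alanine, with Scc1 still on chromosomes. My percentages have limited replication behind them, so keep your present mutant in the same run.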